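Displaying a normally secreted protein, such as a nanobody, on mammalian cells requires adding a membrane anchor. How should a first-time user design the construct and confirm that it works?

Start with the PDGF receptor beta transmembrane anchor, as used in pDisplay. From the N terminus, the construct should contain an Ig kappa signal peptide, the nanobody, a flexible glycine and serine linker of about 15 residues, an HA or Myc tag, and the anchor with a short cytoplasmic tail. Keep the native basic residues just after the helix, as pDisplay does, because they help seat it in the membrane. Use a CMV promoter and a Kozak sequence, and remove the nanobody's stop codon and any existing leader. Putting the tag after the nanobody keeps it away from the binding site, which lies near the N terminus.

Then test display and binding together:

1. Transfect HEK293T cells at about 70% confluence with 0.5 micrograms of DNA per well of a 24-well plate, with a tenth of that being GFP plasmid. Include mock cells and an irrelevant displayed nanobody.
2. Harvest after 24 to 48 hours with EDTA, since trypsin can cleave the displayed protein.
3. Stain live cells with anti-tag antibody for 30 minutes on ice, wash and analyze by flow cytometry. Gate on viable, GFP-positive cells, because dead cells expose intracellular protein.
4. Add labeled antigen to parallel samples at about 1, 10 and 100 nM. Success means binding that rises with tag signal and is absent from the irrelevant control.

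Without a cytometer, the same live staining should give a clear cell outline under a fluorescence microscope. A western alone only confirms expression.

If surface staining is weak, stain permeabilized cells. A strong internal signal suggests ER retention, so lower the DNA dose and check for unpaired cysteines. If the tag is exposed but antigen does not bind, check for glycosylation sites near the binding loops and add a longer stalk, such as the CD8 alpha hinge, which is worth building in parallel for bulky antigens.

The CD55 GPI anchor is a good alternative when you need no cytoplasmic domain, and release by PI-PLC provides an extra check on surface attachment.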